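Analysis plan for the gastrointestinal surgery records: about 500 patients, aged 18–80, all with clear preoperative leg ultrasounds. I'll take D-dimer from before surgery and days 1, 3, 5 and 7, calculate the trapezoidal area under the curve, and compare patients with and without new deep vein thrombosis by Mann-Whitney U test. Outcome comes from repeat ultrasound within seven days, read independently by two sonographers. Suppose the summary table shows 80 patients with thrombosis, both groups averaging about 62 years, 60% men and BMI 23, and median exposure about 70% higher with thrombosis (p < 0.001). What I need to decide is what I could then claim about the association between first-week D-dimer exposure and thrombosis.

The exposure window overlaps the outcome window. D-dimer is released when cross-linked fibrin breaks down, so a clot forming on day 2 will itself raise the values on days 3, 5 and 7. Some of the larger area under the curve is therefore probably a consequence of the thrombosis.

That would matter for a claim that D-dimer predicts or causes clots, since prediction needs measurements taken before the event. My question is only whether the two are associated during the first week, and a marker raised by the clot is still associated with it. Clear preoperative scans establish that the leg thromboses are new, and independent double reading supports the classification.

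Surgery raises D-dimer in both groups. Their similar age, sex and BMI make those factors unlikely explanations for a 70% gap. Cancer or more extensive operations could contribute to both D-dimer and thrombosis, so I will describe the comparison as unadjusted. Mann-Whitney suits these skewed values, each patient contributes one area, and 80 cases against about 420 non-cases is ample for the comparison.

I can claim that patients who developed ultrasound-detected deep vein thrombosis within seven days of gastrointestinal surgery had substantially greater cumulative D-dimer over that week, with a median about 70% higher (p < 0.001, unadjusted). I will report this with each group's median and interquartile range and a confidence interval for the difference.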